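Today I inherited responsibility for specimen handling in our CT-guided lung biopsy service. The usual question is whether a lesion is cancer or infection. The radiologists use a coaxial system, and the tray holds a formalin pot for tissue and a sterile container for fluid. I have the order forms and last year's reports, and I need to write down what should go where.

My instinct is to give pathology the tissue and microbiology all the fluid. But if the cores fail or sample beside the tumor, the only malignant cells collected could end up in a culture bottle. I therefore want a second formalin pot for an aspirate cell block. It cannot replace cores, since it overlooks more cancers. Their failures only partly overlap, though, so it might recover about half of what they miss.

The order will be two or three cores, removal of the gun, suction with a 10 mL syringe on the same introducer, and finally withdrawal. Aspiration depends on the patient being stable. Once the agreed unfixed amounts are reserved for culture and any tuberculosis PCR, the leftover fluid goes into that second pot, however convincing the cores look. Cancer in either pot counts, while two negatives won't clear a worrying lesion.

I shouldn't oversell this, because the evidence is slim and any added procedural risk is unmeasured. I'll log complications and each specimen's result, then check against final diagnoses, allowing about two years for unresolved lesions.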